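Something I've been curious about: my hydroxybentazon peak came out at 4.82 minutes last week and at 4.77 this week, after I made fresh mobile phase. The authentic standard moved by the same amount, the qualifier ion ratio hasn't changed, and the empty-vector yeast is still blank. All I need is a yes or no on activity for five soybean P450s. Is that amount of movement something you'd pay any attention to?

No, a shift of 0.05 minutes is about 1%, which is normal with fresh mobile phase because tiny differences in pH or solvent composition move retention. The standard moved with your peak, the qualifier ratio held and the vector control is blank, so your identification is sound.

Carry on scoring the five P450s against the standard and empty vector from the same run. Just keep the peak comfortably inside your acquisition and integration windows, so the software doesn't miss a positive.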